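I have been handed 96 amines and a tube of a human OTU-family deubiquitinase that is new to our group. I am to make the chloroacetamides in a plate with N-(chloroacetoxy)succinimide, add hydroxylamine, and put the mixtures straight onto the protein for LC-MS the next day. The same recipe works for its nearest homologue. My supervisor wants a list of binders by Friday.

The homologue cannot vouch for this protein: hydroxylamine can erase OTUD7B's signal yet spare OTUD7A's. I will first run the complete incubation with DMSO, hydroxylamine alone, and amine-free mixtures both quenched and unquenched, then compare absolute signals.

If hydroxylamine hurts, I will leave it out, provided the unquenched blank shows mainly unmodified protein. Heavy background would mean using less ester or purifying. On the plate, I need reagent-only wells to track acylation. Anything labelling twice gets dropped, and Friday's list stays provisional until I have retested purified compounds.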